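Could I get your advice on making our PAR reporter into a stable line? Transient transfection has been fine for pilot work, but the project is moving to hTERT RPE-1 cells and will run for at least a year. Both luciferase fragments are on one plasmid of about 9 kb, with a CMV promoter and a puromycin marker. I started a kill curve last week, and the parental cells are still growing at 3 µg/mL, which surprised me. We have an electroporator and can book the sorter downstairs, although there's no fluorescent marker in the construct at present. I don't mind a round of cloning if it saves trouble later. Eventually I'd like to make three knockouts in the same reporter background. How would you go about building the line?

I'd reclone the reporter into a piggyBac vector with a CAG or EF1α promoter and a fluorescent marker, then electroporate and sort. Your kill curve is expected, since hTERT RPE-1 already carries puromycin resistance from its immortalization. Avoid hygromycin for the same reason. Replacing CMV also reduces silencing over a year.

- Link GFP or mCherry to the reporter through an IRES, so fluorescence tracks expression.
- Electroporate about a million cells with 2 to 5 µg DNA, at roughly 3:1 transposon to transposase.
- Wait 10 to 14 days for transient expression to fade, then sort low and medium pools. Very high expression can raise background.
- Compare fold induction after MMS or peroxide, and confirm that olaparib blocks it.
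- Test the best pool for mycoplasma and freeze at least ten early vials.

For the knockouts, I'd first derive a clone with normal growth and a good response, so differences don't reflect reporter copy number. Electroporate Cas9 RNPs, which need no selection, and keep two or three verified clones per gene alongside mock-edited controls. Conditioned medium helps single cells recover.

Lentivirus is a good alternative if electroporation is poor, although repeated PAR-binding domains can recombine. If sorter access becomes awkward, use blasticidin, with a kill curve around 5 to 20 µg/mL.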